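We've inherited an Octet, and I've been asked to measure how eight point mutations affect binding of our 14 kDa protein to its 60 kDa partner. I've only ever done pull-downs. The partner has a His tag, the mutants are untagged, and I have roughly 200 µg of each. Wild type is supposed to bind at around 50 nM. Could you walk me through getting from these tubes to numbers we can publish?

Load the His-tagged partner on Ni-NTA sensors and dip into the untagged proteins. Your 200 µg is plenty. Start with wild type in PBS with 0.1% BSA and 0.02% Tween-20, using 200 µL per well, 25 °C and 1,000 rpm.

Hydrate sensors for ten minutes, then load partner at 5 µg/mL to about 1 nm. Run a 120 second baseline, 300 second association and 600 second dissociation, covering 8 to 500 nM in twofold steps. Subtract a loaded sensor in buffer, and check unloaded sensors for sticking. If Ni-NTA drifts, use biotinylated partner on streptavidin.

Fit globally to a 1:1 model and inspect residuals. Weak mutants may need micromolar concentrations and steady-state fitting. Publish traces, fits and mean KD with SD from three independent runs, each including wild type.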